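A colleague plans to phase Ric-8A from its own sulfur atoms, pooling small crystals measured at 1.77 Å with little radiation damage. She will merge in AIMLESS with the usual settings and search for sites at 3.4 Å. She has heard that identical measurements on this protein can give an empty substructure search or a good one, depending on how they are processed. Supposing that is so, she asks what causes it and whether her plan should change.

The effect is real. For weak Ric-8A data, near-default AIMLESS leaves an anomalous correlation around zero and almost no correct sulfur sites, whereas phenix.scale_and_merge yields about nine-tenths of the sites. The signal is therefore in the measurements and disappears during scaling and merging. Which operation makes the difference is unsettled. Phenix's local scaling is one candidate, but weighting or outlier rejection could also be responsible. She can act without that answer. She should give phenix.scale_and_merge all her unmerged data, individually weak sets included, before discarding any crystal or measuring another.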